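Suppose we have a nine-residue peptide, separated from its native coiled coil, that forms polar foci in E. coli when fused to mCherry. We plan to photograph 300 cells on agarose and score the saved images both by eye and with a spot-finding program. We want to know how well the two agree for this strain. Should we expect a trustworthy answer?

Fading between measurements is no concern, since both methods use the same files.

The construct does join a very short carrier to a large label, which may alter its binding. Similarly, a tag can weaken a truncated protein's grip on DNA, probably by masking a remaining contact. Here mCherry may well help to create the foci, since it apparently self-associates enough to replace a dimerization domain. A claim that the peptide localizes unaided would need monomeric and dimerizing GFP fusions.

Our question, however, concerns only the detection of spots. Whatever assembles them, observer and program see identical pixels. Expect a valid measure of agreement for this strain. Keep the mCherry fusion, score the images both ways, and compare the calls cell by cell.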